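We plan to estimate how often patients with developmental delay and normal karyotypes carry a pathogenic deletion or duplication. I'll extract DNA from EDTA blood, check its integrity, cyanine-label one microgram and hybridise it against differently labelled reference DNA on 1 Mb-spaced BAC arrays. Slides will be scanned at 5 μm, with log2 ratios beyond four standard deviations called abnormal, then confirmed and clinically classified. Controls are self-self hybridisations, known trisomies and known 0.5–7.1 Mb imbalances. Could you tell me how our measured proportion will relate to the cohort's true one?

It helps to follow one pathogenic imbalance from the patient to your final count. A constitutional change will be present in blood and should survive extraction and labelling in proportion. Low-level mosaic changes, or those absent from blood, can be lost, but they probably account for only a small share of cases.

The larger loss comes at hybridisation, where DNA is measured only if a clone represents it. BACs are roughly 150 kb long, so at 1 Mb spacing most of the genome lies between probes. With roughly even spacing, a 100 kb deletion has about a one-in-four chance of touching a clone, and a 500 kb deletion about two in three. Useful detection is lower because slight overlap barely moves the ratio. Multi-megabase changes should nearly always register, but many pathogenic changes are a few hundred kilobases or involve only a few exons. Detecting your 0.5 Mb control shows that this particular interval is covered, without establishing sensitivity elsewhere.

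At calling, you lose some more. A heterozygous deletion ideally gives a log2 ratio of −1 and a duplication only +0.58, and both are compressed in practice. A standard deviation of 0.05 puts your threshold at a comfortable 0.2, whereas 0.1 puts it at 0.4 and threatens single-clone duplications. Scanning at 5 μm resolves the spots adequately but adds no genomic coverage. Confirmation and classification then remove false positives and benign variants, but cannot recover anything missed.

Your measured proportion will therefore underestimate the cohort's true one, probably substantially. Missing a quarter to a half of carriers is a plausible rough estimate, depending on the cohort's size distribution of imbalances. Report it as the diagnostic yield at about 1 Mb resolution and a lower bound, and measure the shortfall by retesting array-negative patients with a dense oligonucleotide array or genome sequencing.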